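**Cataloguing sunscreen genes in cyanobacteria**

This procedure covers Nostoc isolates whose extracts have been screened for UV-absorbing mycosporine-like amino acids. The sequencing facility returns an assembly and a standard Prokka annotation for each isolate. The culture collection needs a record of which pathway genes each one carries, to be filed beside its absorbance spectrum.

1. Submit each unannotated assembly to antiSMASH with `--taxon bacteria --genefinding-tool prodigal`. Standard Prokka rejects coding sequences overlapping predicted RNAs, including doubtful opposite-strand tRNAs, so a complete pathway can appear a gene short. antiSMASH does not search annotated records for omitted genes.
2. Compare proteins and gene order, then transfer locus tags by coordinates and strand. This preserves identifiers without importing omissions.
3. Run tblastn before recording any absence, and inspect gaps containing only a tRNA. The frequency of this error is unknown, so each isolate needs its own check.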